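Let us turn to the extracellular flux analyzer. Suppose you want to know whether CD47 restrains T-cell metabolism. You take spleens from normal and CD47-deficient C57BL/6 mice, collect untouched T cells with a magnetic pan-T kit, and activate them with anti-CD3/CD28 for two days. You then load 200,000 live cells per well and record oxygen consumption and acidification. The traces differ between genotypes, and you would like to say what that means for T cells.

Above all, stain both genotypes for CD3, CD4, CD8 and NK1.1, once after isolation and again before loading the analyzer. The instrument sums every cell in the well, and your wells may hold different mixtures.

Kits that catch NK cells by CD49b, CD11b and B220 leave behind immature ones that display none of these. A CD47-deficient spleen has more such cells, roughly one to two million. They multiply during activation, probably on IL-2 from the T cells, and the deficient ones multiply more. Having fewer T cells can pull your signal down while NK growth can push it up, so normalizing to total cells cannot rescue you.

Here is the order of work. First, take an aliquot of every preparation, with whole spleen to set the NK gate. Block Fc receptors, then add a viability dye and the four antibodies, plus CD122 or NKp46 if you have room. DX5 will miss these cells because it recognizes CD49b.

Second, report CD3+, CD4+ and CD8+ cells among all live singlets. Find the cells negative for all three, then their NK1.1+ subset, and compare both between genotypes as percentages of live singlets. Investigate any sizable NK1.1-negative remainder.

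Third, seed your cultures with the target T-cell number divided by the CD3+ fraction. This matches T-cell input, although the contaminants stay.

Fourth, if carryover differs, sort CD4+ and CD8+ cells or add anti-NK1.1 to the depletion, treating both groups alike and rechecking purity. That antibody also removes NKT cells and leaves NK1.1-negative precursors.

Finally, restain at harvest, identifying T cells as NK1.1-negative and CD4+ or CD8+, since activation lowers CD3. You cannot gate an oxygen trace, so ask whether the difference survives the cleaner isolation. The evidence here is limited, these remedies have not been validated, and cocktails vary, so measure the carryover in your own hands.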